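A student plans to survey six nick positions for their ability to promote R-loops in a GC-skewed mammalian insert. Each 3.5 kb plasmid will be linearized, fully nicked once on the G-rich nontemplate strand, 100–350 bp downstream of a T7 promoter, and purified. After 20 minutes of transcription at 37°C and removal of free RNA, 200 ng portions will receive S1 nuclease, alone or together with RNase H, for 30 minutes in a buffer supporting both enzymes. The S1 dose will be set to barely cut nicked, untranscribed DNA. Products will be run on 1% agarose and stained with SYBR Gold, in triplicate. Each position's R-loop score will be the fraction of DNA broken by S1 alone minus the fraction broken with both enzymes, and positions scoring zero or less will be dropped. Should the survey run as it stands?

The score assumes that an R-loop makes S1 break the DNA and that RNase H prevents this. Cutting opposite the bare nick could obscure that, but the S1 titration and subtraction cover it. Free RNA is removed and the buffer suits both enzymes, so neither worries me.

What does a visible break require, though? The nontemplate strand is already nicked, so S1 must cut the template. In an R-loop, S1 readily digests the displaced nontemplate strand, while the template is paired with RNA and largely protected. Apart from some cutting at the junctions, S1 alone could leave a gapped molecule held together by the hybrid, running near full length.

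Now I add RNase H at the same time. What is left to hold that molecule together? Wherever S1 has eaten the displaced strand, losing the RNA leaves only a single strand of template, which S1 can cut through. Even an undamaged displaced strand may fail to return, because the nick gives it a free end and its G-rich sequence may fold on itself. The double digest could therefore break more DNA precisely where R-loops form. Digesting with RNase H beforehand would not guarantee a duplex either, since a folded flap could outlast the RNA.

I can't calculate how large these effects will be, and folding may differ among the six positions. But that is enough to show that a score of zero or less could mean either no R-loops or many. Triplicates would not separate those readings.

I'm confident the survey should not run as it stands. I would keep the substrates and transcription, and measure the hybrid directly by incubating 200 ng portions with the antibody S9.6 and scoring the fraction shifted on agarose, in triplicate. From that I would subtract the antibody-dependent shift in a matched portion predigested with RNase H, which requires only that the RNA is gone, whether or not the DNA reanneals. I would include transcribed, unnicked plasmid, and drop a position only if it does no better than that.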